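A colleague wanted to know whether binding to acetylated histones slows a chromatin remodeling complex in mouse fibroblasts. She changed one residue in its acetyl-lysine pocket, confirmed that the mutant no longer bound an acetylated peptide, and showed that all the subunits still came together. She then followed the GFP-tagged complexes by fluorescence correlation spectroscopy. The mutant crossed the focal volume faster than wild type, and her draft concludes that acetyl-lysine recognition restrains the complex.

The conclusion needs another control. A mutant can assemble normally yet lose contact with a slow partner, such as a DNA-bound transcription factor, and that alone could speed it up. She should purify both complexes through an unmutated subunit, blot for known endogenous partners, and compare partner signal per recovered complex across replicates. If association falls, she needs another pocket mutant that preserves it. She must also verify that this replacement has lost acetyl-lysine binding and the function that depends on it, because normal mobility says little if the pocket still works.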